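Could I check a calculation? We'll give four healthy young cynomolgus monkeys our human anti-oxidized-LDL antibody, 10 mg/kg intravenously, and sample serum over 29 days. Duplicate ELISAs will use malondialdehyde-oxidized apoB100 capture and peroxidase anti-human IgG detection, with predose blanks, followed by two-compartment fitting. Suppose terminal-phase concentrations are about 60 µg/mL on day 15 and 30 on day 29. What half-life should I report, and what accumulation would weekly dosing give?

Between serum and plate, antibody with both sites occupied by circulating oxidized LDL could escape capture. However, 30 µg/mL is about 200 nM antibody, or 400 nM binding sites, while the target in healthy young monkeys is probably at roughly low nanomolar levels. Distorting the slope would require a substantial fraction to be fully occupied. That is unlikely, particularly since one free arm permits capture and assay dilution favours dissociation.

At detection, the conjugate could also recognise the monkeys' own IgG against oxidized apoB100. Predose blanks account for this, and any drift should be small beside these drug concentrations.

The concentration halves in 14 days, so the terminal half-life to report is about 14 days, with a rate constant of 0.050 per day. It is approximate because that window covers only one half-life. With linear kinetics, weekly dosing gives an accumulation factor of 1/(1 − 2^(−7/14)), or about 3.4, reaching 90% of steady state in roughly seven weeks. This applies best to troughs. Peak and interval AUC accumulation will be somewhat lower because the distribution phase contributes little carryover, and both can be calculated from the two-compartment fit.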